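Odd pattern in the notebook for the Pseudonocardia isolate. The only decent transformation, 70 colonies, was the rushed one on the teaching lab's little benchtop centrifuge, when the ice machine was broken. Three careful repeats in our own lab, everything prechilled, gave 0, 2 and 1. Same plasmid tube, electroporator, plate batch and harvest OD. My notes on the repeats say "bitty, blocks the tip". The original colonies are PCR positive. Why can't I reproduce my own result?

The best bet is that the cold preparation clumps the cells, and the broken ice machine spared you that. "Bitty, blocks the tip" is the clue, as aggregates get lost in handling and probably shield cells from DNA and an even pulse. There are three candidates, likeliest first:

- Ice-cold washing can make some actinomycetes clump and transform poorly, even when it suits their relatives. Harvest without icing, wash at room temperature, then ice only the finished suspension and use it immediately.
- The usual centrifuge may pack the pellet too hard. Match the teaching machine's g force rather than its rpm, and resuspend in a small volume before topping up.
- Longer waits in wash buffer may let clumps build. Go straight from harvest to pulse.

One good run can't separate them, so split one culture four ways, cold or room-temperature washes in each centrifuge, with matched timing, density and final chilling, and duplicate pulses. If the teaching machine can't chill, use cold buffer and ice between spins. Check each under the microscope after every wash, record time constants, and plate for viability before and after pulsing, remembering that a whole clump gives one colony. Include a no-DNA control, and pulse an unchilled aliquot of the room-temperature teaching lab arm as the reference. Confirm the winner with a fresh culture before adjusting the pulse.

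If everything clumps, try 0.05% Tween 80 in the washes and gentle glass homogenisation. If smooth, viable cells still fail, check the much-thawed plasmid on a gel and in E. coli. Meanwhile, freeze stocks of the original transformants, which may be all the project needs.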